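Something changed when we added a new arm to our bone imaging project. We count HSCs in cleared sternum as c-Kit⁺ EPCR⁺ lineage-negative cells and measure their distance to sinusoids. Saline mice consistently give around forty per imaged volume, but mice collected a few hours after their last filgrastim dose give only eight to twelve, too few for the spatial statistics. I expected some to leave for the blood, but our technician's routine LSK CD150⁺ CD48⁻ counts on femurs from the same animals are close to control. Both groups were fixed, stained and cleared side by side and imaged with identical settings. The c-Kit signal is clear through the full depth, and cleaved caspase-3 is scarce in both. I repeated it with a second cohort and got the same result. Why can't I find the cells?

Most likely the cells are still there but have lost surface EPCR. Your imaging definition requires it, whereas the flow definition that gives normal counts doesn't. HSCs lose EPCR within hours of G-CSF, possibly through both reduced expression and cleavage by ADAM17 (TACE), so a few hours after filgrastim is a bad time to depend on it. Your side-by-side processing, good c-Kit signal and scarce caspase-3 argue against failed clearing or cell death.

The quickest test is to have your technician add EPCR to the routine panel, ideally using your imaging clone. Gate LSK CD150⁺ CD48⁻ cells without it, then compare EPCR intensity and the positive fraction between groups, using a fluorescence-minus-one control and keeping the samples cold to limit shedding. Include sternum as well as femur from three or four mice per arm. Similar totals with fewer EPCR⁺ and more EPCR⁻ cells would point to marker loss. Meanwhile, measure EPCR intensity across all c-Kit⁺ lineage-negative cells in your existing images, looking for a shift to just below your threshold.

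For the fix, I'd image both arms as c-Kit⁺ CD150⁺ cells negative for CD48, CD41 and lineage, pooling the negatives in one channel. If CD150 stains poorly after clearing, use thick sections, or a reporter such as α-catulin-GFP with c-Kit, after checking it by flow under filgrastim. Collecting a day or more later may restore EPCR, but could miss the positions during mobilization.

If EPCR is unchanged, the same experiment checks the next possibility, that the sternum empties more than the femur, in which case you should image femurs. The other caveat is that G-CSF can fill the SLAM gate with activated progenitors, masking real HSC loss, although low EPCR alone doesn't make a cell a progenitor. A competitive transplant of unsorted marrow would settle that if your conclusions depend on it.

Don't just image more volumes to build up the numbers with the current stain. Cells that keep EPCR may occupy different niches from those that lose it, so you could get a convincing change in sinusoid distance purely from which cells remain visible.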